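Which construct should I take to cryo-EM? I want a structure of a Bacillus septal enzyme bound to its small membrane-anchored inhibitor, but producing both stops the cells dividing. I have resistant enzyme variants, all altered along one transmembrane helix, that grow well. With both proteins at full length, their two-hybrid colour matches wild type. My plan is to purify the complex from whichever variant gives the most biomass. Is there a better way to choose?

Choose by whether the inhibitor still reaches the enzyme in Bacillus. Your healthiest strain may have lost the very contact you want to see. Full-length two-hybrid colour can persist after recruitment is gone, possibly through overexpression or extra contacts. The cause is unknown and the evidence is limited to one protein pair, but checking costs less than preparing grids.

Install each variant at the native locus. Add a fluorescent inhibitor and a second label for division rings, then compare the proportion of rings holding inhibitor with that in wild type. Verify that the fusion is undegraded and equally plentiful.

Next, shorten the inhibitor or swap its domains to identify a stable part that finds the septum unaided. It need not inhibit. Use that part in a new two-hybrid comparison beside the full protein, and back up the result with replicated co-immunoprecipitations from Bacillus.

Drop variants that leave inhibitor diffuse and bind that part poorly. Those retaining both localization and binding are reasonable candidates. If none does, try wild-type enzyme with a brief, late induction of inhibitor.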